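Is everything that survives a purification the thing we wanted? In sequencing bacteria mixed with mammalian cells, reads that fail to match the host genome are often called bacterial. Yet repetitive host DNA remains among them, exaggerating bacterial coverage and sometimes assembling into false plasmids.

Likewise, magnetic particles extracted from bacteria are often quantified by iron. Unbroken cells follow the magnet too, and their iron probably explains why a poor extraction can seem productive. In each case, removing one background leaves another in the total.

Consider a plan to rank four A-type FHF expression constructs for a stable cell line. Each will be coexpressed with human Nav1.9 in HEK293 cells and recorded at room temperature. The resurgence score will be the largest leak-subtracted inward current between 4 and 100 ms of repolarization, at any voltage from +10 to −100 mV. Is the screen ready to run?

Here too a remainder is named after one ingredient, and will overstate it if others survive the cleanup. Leak subtraction corresponds to the host filter or the magnetic wash. What slips through is a slow, sustained Nav1.9 current, probably window current, that appears even without FHF. It could earn a useless construct a good score.

Unlike stray cells, this contaminant is separated by timing. It takes tens of milliseconds to grow, whereas resurgence peaks in about two. Before screening, add FHF-free controls and fix a window between the decay of their tails, around 4 ms, and their slow rise. Express the maximum there as a percentage of peak transient current near −30 mV. List the late current separately, without deducting it from the score.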